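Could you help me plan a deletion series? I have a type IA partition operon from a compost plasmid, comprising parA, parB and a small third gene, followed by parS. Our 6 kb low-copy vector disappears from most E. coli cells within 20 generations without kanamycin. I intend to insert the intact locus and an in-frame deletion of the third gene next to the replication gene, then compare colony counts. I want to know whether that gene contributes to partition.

Direct insertion is the usual approach, but it could make even your intact locus look inactive. ParB spreads from parS and can silence nearby replication or resistance genes, so your comparison might reflect silencing as well as partition. Terminators will not stop it.

1. Flank each complete cassette, including its promoter and parS, with one symmetric, high-affinity lac operator per side. Leave the origin, replication gene, marker and any reporter outside.
2. Put lacIq on the backbone. This matters most, because the barrier is bound LacI. With only the host's repressor, a cassette capable of keeping the plasmid in most cells can resemble empty vector.
3. Grow three independent cultures per construct without kanamycin or lac inducers. At 0, 20 and 40 generations, plate nonselectively and replica plate to find the resistant fraction.
4. First compare the intact cassette with empty vector, each with and without lacIq, and check copy number by qPCR. These controls matter because evidence for the barrier is limited.

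Once the intact locus clearly stabilizes the lacIq vector, test the deletion in that same backbone.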